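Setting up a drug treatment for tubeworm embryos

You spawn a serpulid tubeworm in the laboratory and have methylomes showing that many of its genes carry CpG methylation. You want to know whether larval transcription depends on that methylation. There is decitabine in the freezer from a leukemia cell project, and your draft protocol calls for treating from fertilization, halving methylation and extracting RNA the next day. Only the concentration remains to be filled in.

Reconsider both the compound and the target. Cytidine analogs transfer unreliably, even between annelids. In Owenia, decitabine stops cleavage, 5-azacytidine damages embryos without detectable demethylation, and zebularine lowers methylation by only a few percent. Demanding a halving could exclude every usable treatment.

1. Pilot several inhibitors together against matched solvent controls. Include zebularine at 10, 25, 50 and 100 µM and GSK-3484862 near 5 µM. The latter demethylates Nematostella embryos strongly without visible harm, whereas all three analogs are toxic there. It still needs testing in annelids.
2. Score cleavage, gastrulation, survival and larval anatomy, counting arrested embryos separately from small, patterned larvae.
3. Run shallow enzymatic methyl sequencing with conversion controls on at least three crosses. Divide methylated CpG calls by all CpG calls, and subtract treated from paired control values.
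4. Take the lowest dose that reproducibly demethylates while preserving gastrulation and the body plan.
5. For 80% power, use about 8(s/d)² + 2 crosses, where d is the mean paired loss and s is the standard deviation of those losses.

Confirm the global loss again when you collect RNA. Attributing expression changes to it requires independent evidence, such as genetic disruption.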